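Do molecules that leave a separation apart always start apart? When ribosomes are split with EDTA, the loss of magnesium also loosens their RNA and frees some proteins. A true component such as RPS10 then turns up far from its subunit. In general, a method's conditions can undo the association it is meant to report.

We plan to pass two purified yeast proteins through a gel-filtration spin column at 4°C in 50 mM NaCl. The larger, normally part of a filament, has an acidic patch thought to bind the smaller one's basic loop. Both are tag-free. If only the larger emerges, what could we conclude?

This test requires a reversible contact to outlast fractionation, which the weakest contacts seldom do. Salt could loosen this pair as EDTA loosens ribosomes, letting the resin retain a real partner. Binding would remain undecided.

Charge-held complexes that function at physiological salt can persist at 5 mM NaCl and largely fail at 10 mM. That evidence comes from one pair on conventional columns, so check as follows.

1. Dialyse both proteins and equilibrate the column in 20 mM HEPES, 5 mM NaCl, pH 7.2. Check for precipitation.
2. Compare the mixture's eluate with each protein's alone on a gel.
3. Tolerate adsorption of free basic protein, but never count its disappearance as binding.
4. Confirm without resin, by native mass spectrometry near 5 mM ammonium acetate.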